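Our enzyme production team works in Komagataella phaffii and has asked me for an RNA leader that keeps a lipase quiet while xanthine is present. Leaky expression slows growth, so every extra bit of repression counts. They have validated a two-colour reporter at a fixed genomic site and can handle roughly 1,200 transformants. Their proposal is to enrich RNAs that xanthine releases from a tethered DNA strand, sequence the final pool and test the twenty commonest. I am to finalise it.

A winner from those twenty would be reported as the library's best repressor when it was only the best of the RNAs that dock well. Capture-SELEX is good at enriching switches, but an aptamer whose structure encloses the docking sequence is depleted at loading. I want a second route that lets such molecules survive.

First I'll ask whether xanthine can be immobilised without covering the groups an aptamer needs. If it can't, we stay with capture. If it can, half the library goes into an independent column SELEX.

For capture, I expect around seven cycles, each eluted for five minutes with about 100 µM xanthine. Two successive clear increases will be my cue to stop before one family dominates.

For the column, I expect around ten. Each involves a blank resin preclear, binding on ligand resin, twelve column volumes of wash and elution with about 500 µM free ligand. Enrichment calls for more washing, and rising background calls for counter-selection. I'll bank each cycle, since dropping the ligand concentration can deplete useful switches.

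Guided by enrichment, I'll insert roughly capture cycles five and seven and column cycles six, eight and ten into the reporter's 5′ UTR, then sort for cells that glow without xanthine. About 100 transformants per pool get measured singly. Repression is the reporter-to-reference ratio in plain medium over that ratio in xanthine.

That leaves about 700 transformants, and where they go matters most. As soon as capture yields repeats, they belong to the late column pools, however dull the medians or low the read counts. Since 95% detection takes about 3/f clones, I can reach frequencies near one in 230.

Standouts get fresh transformations, dose curves and tests against related purines. Column hits also get a hybridisation assay to show whether capture was closed to them. Finally, I'll try closing stems of different lengths and stabilities, which can improve repression without improving affinity.

The evidence behind this is narrow and may not carry over to our host, so I'll report each arm's best separately.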